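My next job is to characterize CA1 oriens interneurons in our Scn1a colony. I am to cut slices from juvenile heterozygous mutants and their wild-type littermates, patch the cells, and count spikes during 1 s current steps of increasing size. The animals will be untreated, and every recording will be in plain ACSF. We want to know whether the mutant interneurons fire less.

Is there any reason to distrust spike counts here? I remember that long steps can overlook Hm1a in juvenile CA1. The peptide lowers threshold slightly and makes a fixed synaptic input more likely to trigger a spike, while sustained rates hardly shift. If I were trying to detect that drug, I would want shocks set to half success and brief pulses for threshold.

But nothing is being added to these slices. My comparison is between untreated genotypes, and the reduced firing of mutant oriens interneurons does show up during 1 s steps. Sharing a cell type and a gene with the Hm1a problem is no reason to change assays.

What I need is consistency. I will use the same starting potential, temperature and current increments for both groups, check bridge balance, and count spikes blind to genotype. The series should extend to strong currents so that I see where firing tops out. Cells from one mouse will be grouped in the statistics.

I will run the steps as proposed and compare the firing curves.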